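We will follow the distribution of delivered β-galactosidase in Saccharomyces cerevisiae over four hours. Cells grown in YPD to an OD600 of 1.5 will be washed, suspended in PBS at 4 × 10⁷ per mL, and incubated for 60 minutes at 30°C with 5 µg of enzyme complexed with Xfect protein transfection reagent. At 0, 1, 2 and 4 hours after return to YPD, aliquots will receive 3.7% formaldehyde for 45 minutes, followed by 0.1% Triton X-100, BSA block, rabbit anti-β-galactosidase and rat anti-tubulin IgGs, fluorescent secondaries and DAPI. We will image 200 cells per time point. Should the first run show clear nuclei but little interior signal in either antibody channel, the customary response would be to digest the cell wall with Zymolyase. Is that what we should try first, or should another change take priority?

Interior fluorescence requires both that the antigen be present and that primary and secondary antibodies reach it. Failed delivery, or degradation of the enzyme, would empty the β-galactosidase channel, but neither would remove tubulin, which every cell contains. Weak signal in both channels therefore points to a shared staining problem. Clear nuclei do not demonstrate antibody access, because DAPI is small enough to cross a wall that excludes IgG, typically about 150 kDa.

Overfixation could mask both antigens, but 45 minutes in 3.7% formaldehyde is within the ordinary range for yeast microtubule staining. Simultaneous failure of two primaries from different species, or of their separate secondaries, is less likely than a single barrier. DAPI shows that cells are retained and in focus, and nothing stated suggests faults in both other optical channels. Stronger Triton treatment would act on membranes while leaving the glucan and mannoprotein wall in place. The protocol contains no step that opens that wall, which is sufficient to explain the whole pattern.

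The wall may also impede Xfect complexes, but changing delivery first would be uninformative while even an endogenous protein cannot be seen. Digestion after fixation leaves the delivery conditions and time course intact, and the tubulin channel already provides the test of success. Once microtubules are visible, the β-galactosidase channel can be assessed in those same cells.

Zymolyase is the right first change, with high confidence. Apply it to the fixed, washed cells in sorbitol buffer, before Triton and blocking. It should restore tubulin staining, while whether the enzyme was delivered remains for the experiment to determine.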